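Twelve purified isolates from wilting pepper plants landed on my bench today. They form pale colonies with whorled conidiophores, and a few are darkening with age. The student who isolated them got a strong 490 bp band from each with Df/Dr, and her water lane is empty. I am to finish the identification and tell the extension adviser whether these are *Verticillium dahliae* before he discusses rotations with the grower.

What else could give me all these observations? *Gibellulopsis nigrescens* could. It occurs on pepper, resembles *Verticillium* and can readily produce that same band. Host, appearance and gel could therefore agree on the wrong genus.

The essential job is to sequence ITS from all twelve, using ITS1/ITS4. Any culture giving mixed traces gets repurified. I need vetted references for the ten *Verticillium* species plus *G. nigrescens*, an alignment cut to equal length, and a bootstrapped tree with *Gibellulopsis* as the outgroup. I won't borrow the name on the best database match, because those labels can mislead.

One lineage of *V. longisporum* would still hide among the *V. dahliae* references, so I will follow with A1f/A1r. I want its 310 bp band present in the positive control and absent from my isolate.

I will also examine the dark patches for microsclerotia, since *G. nigrescens* makes only chlamydospores, although finding none settles nothing. If a clean read contradicts the gel, I go with the read. For now, the adviser hears "presumptive *V. dahliae*; *G. nigrescens* not excluded".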